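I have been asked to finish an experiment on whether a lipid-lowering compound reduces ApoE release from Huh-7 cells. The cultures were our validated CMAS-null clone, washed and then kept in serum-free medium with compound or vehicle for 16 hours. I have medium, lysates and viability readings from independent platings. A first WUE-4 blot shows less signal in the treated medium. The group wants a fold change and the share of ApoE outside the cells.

My first question is whether a fainter band means less protein. WUE-4 responds weakly to sialylated ApoE, and in ordinary liver cells sialylation can differ between medium and lysate or rise with treatment. With those cells I would need paired neuraminidase and mock digests.

These cells lack CMAS, though. That enzyme makes the activated sialic acid that sialyltransferases require, so the clone cannot sialylate its ApoE under either condition. The collection medium supplies no serum ApoE either. There is nothing for neuraminidase to remove, and I can use ordinary densitometry.

1. I will check that viability is comparable and record the total volume of each medium and lysate, together with total cell protein.
2. I will run dilutions of pooled medium and pooled lysate to find loads that give a linear response.
3. I will put treated and vehicle samples from each plating on the same gel and check transfer with a total-protein stain.
4. After probing, I will subtract background and sum the ApoE signal in each lane.
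5. I will multiply each signal by total sample volume / loaded sample volume, giving M for the medium and C for the cells.
6. For the fold change, I will normalize M to cell protein and divide treated by vehicle. The share outside the cells is M / (M + C).
7. I will calculate both quantities for each plating and report their means and spread.

If the decrease holds across platings, I will report it as less ApoE in the medium. The lysates will help me interpret it, since a rise inside the cells would suggest retention, whereas a fall in both compartments would suggest reduced synthesis or faster breakdown. I will call the result net accumulation over 16 hours, because cells can also take up and degrade what they release.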